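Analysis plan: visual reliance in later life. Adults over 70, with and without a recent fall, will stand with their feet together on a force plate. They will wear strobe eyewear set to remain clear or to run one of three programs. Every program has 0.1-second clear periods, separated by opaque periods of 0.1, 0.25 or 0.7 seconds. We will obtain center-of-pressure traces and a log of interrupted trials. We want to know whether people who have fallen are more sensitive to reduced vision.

Program will enter the model as a categorical factor. A linear dose term would be misleading, because the programs that hide more of the scene also interrupt it less often, and either property could affect balance.

We will report occluded fraction, opaque / (clear + opaque), and frequency, 1 / (clear + opaque), with times in seconds. The programs give 50% at 5 Hz, 71% at 2.9 Hz and 87.5% at 1.25 Hz.

We expect more sway than at baseline but assume no ranking among programs. In healthy young adults standing on one leg on firm ground, sway tends to level off by about half occlusion. With ankle instability, faster flicker may even be worse, although support for that is weak. Neither pattern can be presumed in older people standing on both feet.

A pilot will therefore compare all programs with eyes-open and eyes-closed stance. Any follow-up on causes will vary frequency and occlusion independently. If foam is added to grade difficulty, every program will be run on every surface.

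Program order will be counterbalanced within each group to keep learning separate from program effects.

The primary outcome will be total velocity, expressed as 100 × (program − clear baseline) / clear baseline. A mixed model will include group, program and their interaction, with a random intercept for participant. We will test the interaction before any pooling and report two-sided group contrasts at each program, adjusted for multiplicity. The largest gap need not occur at the darkest program.

Finally, we will examine raw velocities, trial position and failed attempts by group, since participants who need repeats accumulate both practice and fatigue. A program will be called harder for a group only if that group's measurements show it.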